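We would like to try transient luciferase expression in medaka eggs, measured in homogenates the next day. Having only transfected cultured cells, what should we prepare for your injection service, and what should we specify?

Prepare an endotoxin-free, sequence-verified plasmid with firefly luciferase behind a promoter active in early fish embryos, ideally medaka ef1αA in a Ds transposon vector, with Ac transposase mRNA to coinject. An existing CMV construct is usually fine for a pilot. About 20 µL of plasmid at 100 to 200 ng/µL in water is ample, and no transfection reagent is needed. Include a Renilla plasmid for normalization, because delivery varies considerably between eggs.

As a starting point, specify 2 to 4 nL at the one-cell stage, containing 10 ng/µL reporter, a tenth as much Renilla plasmid, 100 ng/µL Ac mRNA for a Ds vector and 0.05% phenol red. Ask for 40 to 50 eggs per condition, uninjected siblings, incubation at 28°C and a fixed harvest time of around 24 hours. Confirm scheduling and who will harvest.

State the injection site and your purpose, too. Cytoplasmic injection is the default and the right choice for studying embryonic cells. If you only need total signal, request yolk injection with the ef1αA construct, which can give about three times as much, and a quarter more eggs to cover lower survival. The gain depends on the promoter, so try both sites in your pilot, especially with CMV or when comparing promoters.

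Remove dead eggs and homogenize pools of five to ten, yolk included, in 100 µL passive lysis buffer. Crush them thoroughly with a pestle, because detergent alone won't open the chorion. Spin, avoid the oil layer and read 10 to 20 µL, checking linearity with a dilution. If the signal is weak, pool more eggs in less buffer or use NanoLuc before raising the DNA dose, which costs survival. Waiting longer is unlikely to help with ef1αA, as activity falls after the first day.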